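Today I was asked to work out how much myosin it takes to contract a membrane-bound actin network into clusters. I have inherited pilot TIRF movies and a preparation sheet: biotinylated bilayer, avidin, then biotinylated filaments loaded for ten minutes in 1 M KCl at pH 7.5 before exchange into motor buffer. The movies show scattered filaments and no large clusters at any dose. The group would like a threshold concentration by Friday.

I cannot measure a contraction threshold without a connected network, and the loading salt probably prevented one from forming. Positive avidin attracts negative actin, and screening that attraction keeps the biotins from reaching their pockets. Before titrating more myosin, I will reload at 50 mM KCl, adding 10–100 nM actin every ten minutes until coverage plateaus. The evidence is mainly qualitative, so I will verify coverage in motor buffer. A biotin-blocked chamber will test specificity separately. If it holds much actin, I will use neutravidin.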